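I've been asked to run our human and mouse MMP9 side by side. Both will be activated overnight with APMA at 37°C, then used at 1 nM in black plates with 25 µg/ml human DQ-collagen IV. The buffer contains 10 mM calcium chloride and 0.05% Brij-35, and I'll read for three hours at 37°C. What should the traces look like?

The usual worry is that the enzymes will still be latent, but overnight APMA is the standard way to deal with that.

What gives me pause is that one substrate has to report on enzymes from two species. Proteins that share a name needn't share every substrate, and a signal requires both a working enzyme and something it can cut. If the second is missing, it looks as though the first is.

These two are only about 75% identical. That alone can't tell me which might fail, but the mouse enzyme reportedly gives no detectable digestion of human collagen IV under these conditions, even when active. I could end up discarding a good preparation. The evidence is thin, and nobody knows the reason.

So I expect a rising human trace and a mouse trace that follows the no-enzyme blank. To compare activity, I'll use 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme. I'll dilute until rate is proportional to concentration, then divide each blank-subtracted slope by that concentration. If the mouse enzyme cuts gelatin and the human enzyme cuts our collagen lot, a flat mouse collagen trace belongs to that pairing alone. Only if gelatin fails too will I suspect the preparation.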